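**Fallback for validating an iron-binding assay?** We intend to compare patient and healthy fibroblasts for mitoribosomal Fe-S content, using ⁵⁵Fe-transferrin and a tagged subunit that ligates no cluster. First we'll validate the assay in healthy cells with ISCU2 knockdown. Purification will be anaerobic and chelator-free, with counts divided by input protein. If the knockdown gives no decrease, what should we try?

**Best answer.** Many would blame oxygen damage to the clusters, but your anaerobic purification makes that unlikely.

Consider instead how cells respond to losing a central function. Their compensation can generate the same signal as the process under study. In *Vibrio cholerae* without efflux pumps, a gene used to indicate iron shortage rises because envelope stress also activates it, suggesting a shortage that other markers don't support.

Your cells compensate for ISCU2 loss by importing iron. It builds up in mitochondria and probably forms aggregates that co-purify, replacing the counts lost from clusters. With a signal around three times background, a tripled background hides everything, and you might abandon a working assay.

Flat or higher counts after core-factor depletion are therefore compatible with a real cluster. Other groups' results are mixed, so see whether it applies to your fibroblasts by counting lysate and an unrelated tagged mitochondrial protein under knockdown. Don't just subtract that control, as this correction is unvalidated.

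Switch to depleting the subunits that ligate the clusters, leaving no cluster uncovered. Confirm that lysate ⁵⁵Fe per milligram stays similar, and look for resin counts falling toward background. Blot for bait and partners too, because the particle may assemble poorly.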